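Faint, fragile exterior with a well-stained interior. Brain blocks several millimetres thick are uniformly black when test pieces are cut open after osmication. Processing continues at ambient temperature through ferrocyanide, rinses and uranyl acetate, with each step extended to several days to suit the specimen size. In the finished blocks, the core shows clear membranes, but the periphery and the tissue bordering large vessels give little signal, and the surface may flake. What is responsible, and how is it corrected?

The likeliest cause is the prolonged ferrocyanide incubation at room temperature. Ferrocyanide can remove deposited osmium from the surface inward and, over days, break down the tissue. The surface and vessel borders are exposed longest, so they lose signal while the core receives about the right treatment. The black test pieces and good core argue against poor penetration, although blackness does not show how much metal survives later steps.

Time the ferrocyanide step separately from the osmium, ideally by following a validated protocol in full. Song, Feng and Helmstaedter (2023) give suitable schedules. For 2 mm blocks, use buffered 2.5% ferrocyanide for 17 to 22 hours at room temperature. For mouse hemispheres or whole brains, wash out free osmium with long cacodylate rinses, then use 48 to 72 hours at 4 °C. In either case, apply a second buffered 2% osmium step to add metal and stabilise the tissue, rinsing as the schedule directs.

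The safe duration is uncertain, and too short a bath leaves gradients. If no schedule fits, try 6, 12, 18 and 24 hours at room temperature on spare blocks, and choose the shortest that gives clear membranes at both edge and core by EM.

Long water rinses are the next suspect, particularly for the flaking, because osmicated tissue can swell and crack. Keep the early rinses cold and buffered, and reduce the buffer concentration gradually before uranyl acetate. The final rinses must still be water to prevent precipitation. Days in osmium at room temperature can also overoxidise the exterior, so cool that step if pieces are already crumbly before ferrocyanide. Keep the uranyl acetate cold and dark too.

To identify the damaging step, remove a test piece after osmium, ferrocyanide, the rinses and uranyl acetate. Embed them and compare cut faces at identical backscatter settings, or use micro-CT. The first appearance of a weak rim shows which step to change. If it persists, use 1 mm slabs, which need only hours in osmium and ferrocyanide.

The damaged rim of existing blocks cannot be restored, but the cores should be usable after trimming. Where possible, leave a sacrificial margin around future targets.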